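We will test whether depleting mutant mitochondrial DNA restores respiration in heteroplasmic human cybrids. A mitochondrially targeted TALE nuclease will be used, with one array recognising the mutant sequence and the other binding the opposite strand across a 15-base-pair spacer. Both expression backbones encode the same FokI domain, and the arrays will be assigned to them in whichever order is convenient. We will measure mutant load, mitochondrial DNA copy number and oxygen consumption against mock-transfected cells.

Assigning arrays to backbones arbitrarily is the usual practice, and it can cost activity when the backbones carry unequal parts of an enzyme. With a DdCBE base editor split at G1333, a central cytosine in mouse 3T3 cells edits better when the C-terminal half is on the TALE binding the opposite strand. The wrong assignment can then make a good site seem poor.

Here, both monomers carry the same FokI domain. Exchanging the arrays between backbones would put the same catalytic domains in the same places on the DNA, so there is no orientation to choose and a swapped pair would add no information.

We will measure mutant load two days and two weeks after transfection, and track copy number by quantitative PCR against a nuclear gene. Oxygen consumption will be measured once copy number has recovered, so that temporary depletion does not obscure a rescue. Each outcome will be compared with mock-transfected cells, with independent transfections as the replicates. We will clone one pair in the convenient order and proceed as planned.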